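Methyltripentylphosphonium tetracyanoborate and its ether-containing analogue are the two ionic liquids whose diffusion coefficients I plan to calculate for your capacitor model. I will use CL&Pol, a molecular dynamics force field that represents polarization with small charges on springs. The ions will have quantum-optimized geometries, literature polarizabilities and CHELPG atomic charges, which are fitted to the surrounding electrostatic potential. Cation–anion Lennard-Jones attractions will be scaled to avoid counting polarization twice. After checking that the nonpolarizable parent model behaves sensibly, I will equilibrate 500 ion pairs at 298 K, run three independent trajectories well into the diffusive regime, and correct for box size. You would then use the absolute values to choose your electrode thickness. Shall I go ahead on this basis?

Absolute diffusion coefficients are a demanding target, because errors that might cancel in a ranking of two liquids will pass straight into the electrode design. Diffusion length scales with the square root of the coefficient, so a tenfold error would shift the thickness about threefold at a fixed charging time.

Sampling could be slow in these viscous liquids at 298 K, but three trajectories well into the diffusive regime should reveal the scatter. With 500 ion pairs and a box-size correction, finite-size error should be minor too. Double counting of polarization is addressed in principle by scaling the Lennard-Jones attractions.

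I am less comfortable with transferring the parameters. CL&Pol earns its credibility on particular ion families, whereas this calculation combines bulky phosphonium cations, an ether chain and tetracyanoborate with freshly fitted charges. Phosphorus and boron are buried, so the external potential constrains their CHELPG charges poorly. Those charges then sit beside torsions and Lennard-Jones terms developed with other charges, which could distort ion contacts and ether folding. Since diffusion depends roughly exponentially on the barrier to escaping neighbouring ions, and RT is 2.5 kJ/mol, an error of only 4 kJ/mol means a factor of five. It need not be equal for the two liquids.

Would the parent model expose that? Nonpolarizable models with full charges are usually too sluggish, so adding polarization could give a reassuring acceleration and still miss the real value badly. All three trajectories would share that bias, and nothing described ties the final dynamics to a measurement.

I would therefore run the simulations, but hold off choosing a thickness from them alone. I consider a severalfold error a substantial risk, although I cannot be sure of its direction. First compare the results with pulsed-field-gradient NMR diffusion coefficients for both liquids near 298 K, and let the measured values govern the design if they disagree.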